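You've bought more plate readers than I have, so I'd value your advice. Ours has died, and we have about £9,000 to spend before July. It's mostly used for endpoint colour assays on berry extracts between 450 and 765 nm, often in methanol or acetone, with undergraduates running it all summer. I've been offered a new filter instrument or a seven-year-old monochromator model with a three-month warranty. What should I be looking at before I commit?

I'd buy the new filter instrument, provided it reads at 765 nm. Fixed endpoint assays gain little from a monochromator, and one major repair on an older reader could wipe out any saving, with its warranty expiring around the end of your first summer.

Before ordering, I'd check these in order:

1. Confirm the wavelength range in writing, because many filter readers stop at 750 nm. Folin-Ciocalteu has a broad peak and works well at 750 nm with standards read alongside, so that is acceptable if your method can be changed.
2. Get every filter included in the quote, and check there are enough slots. Typical choices are 450 nm for CUPRAC, 520 for DPPH and anthocyanins, 595 for FRAP, 700 for haze correction, 734 for ABTS and 765 for Folin.
3. Ask about solvent vapour and spills, including what the warranty excludes and how easily the carrier can be cleaned.
4. Request a demonstration with your own plate. Look for linearity to about 2 absorbance units and repeat readings within about 1%. Turn the plate through 180 degrees and reread it to reveal differences between channels.
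5. Have a student run it and export the data. The software should work on a computer your IT department supports, without extra licence fees.
6. Check the total with VAT, aim for at least two years of warranty, and ask finance whether July is the deadline for ordering or delivery.

The monochromator is the better choice if you need spectra or often change assays. In that case, ask for its service history, a recent calibration report and confirmation that parts will remain available, and negotiate a year's cover. Walk away if support is ending.

Whichever you choose, spend a little on solvent-resistant plates and a good multichannel pipette. Strong acetone clouds polystyrene, so dilute those extracts first or use flat-bottomed polypropylene suitable for absorbance readings, and keep methanol plates covered until they are read.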